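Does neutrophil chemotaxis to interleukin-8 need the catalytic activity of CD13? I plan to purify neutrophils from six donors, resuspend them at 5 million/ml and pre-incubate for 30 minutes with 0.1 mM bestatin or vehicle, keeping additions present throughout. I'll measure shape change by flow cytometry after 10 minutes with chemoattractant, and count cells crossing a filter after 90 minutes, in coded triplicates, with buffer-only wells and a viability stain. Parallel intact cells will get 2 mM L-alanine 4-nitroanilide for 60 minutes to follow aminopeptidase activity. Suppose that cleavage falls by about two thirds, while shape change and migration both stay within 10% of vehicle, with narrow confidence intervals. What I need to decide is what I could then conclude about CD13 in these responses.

Let's start with the remaining third of the cleavage, because if a third of CD13 were still working during migration, that might be enough to hide a requirement.

Bestatin is a competitive inhibitor, with an inhibition constant for CD13 of roughly a few micromolar. We are using 100 μM, allowing 30 minutes for binding and keeping it present, and the active site faces the medium. Our enzyme assay, though, adds 2 mM competing substrate, which the migrating cells never see. If we take a rough Km of 0.3 to 1 mM and blame all the residual cleavage on CD13, two-thirds inhibition in that assay corresponds to about 85 to 95% inhibition without the substrate. Intact cells also contain other peptidases that may contribute to the residue, in which case CD13 blockade could be greater still. Natural peptide substrates are unlikely to be concentrated enough to compete similarly. To hide a role, then, about a tenth of the activity or less would have to support an essentially full response, which is possible but not the likely reading.

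We might also worry that bestatin inhibits other aminopeptidases. That would complicate a positive result, but here it would require an opposing effect that happened to cancel the loss in both assays, which is unlikely.

So we can reasonably conclude that CD13 catalytic activity is largely dispensable for interleukin-8-induced shape change and filter migration under these conditions, given a clear response above buffer. We should report the measured inhibition and the 10% bound. The conclusion does not extend to non-catalytic functions of CD13 or to movement through tissue matrix.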